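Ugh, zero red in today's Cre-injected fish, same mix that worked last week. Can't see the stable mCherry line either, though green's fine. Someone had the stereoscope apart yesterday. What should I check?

Check the stereoscope's red filter set first. With the stable mCherry line dark too, the fault is almost certainly in the microscope, and your injections may be fine.

Put a stable mCherry fish on the stage, select the red channel and work through these:

1. Check that the right filter set is fitted, correctly oriented and clicked into position. It may have gone back in a different slot, so try every position.
2. Put white paper on the stage and look from the side, never into the beam. You should see green or yellow excitation light. If there's none, check the shutter, any sliders and the excitation filter. On an LED system, check that channel's cable and intensity, since it can be off while GFP works.
3. If the excitation looks right, suspect a swapped or misplaced emission filter. An mCherry set typically excites around 560 nm and collects around 630 nm, so compare the labels.
4. If red shows through the eyepieces but not on screen, check the camera's exposure and channel settings.

Ask whoever had it apart what they moved, and meanwhile score your fish on another microscope if you can.

Keep the embryos and the mix. If you injected today, it's too early for reliable red anyway, so look tomorrow and again at 48 hours. Only suspect the injection if they're still dark then and the stable line is bright.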